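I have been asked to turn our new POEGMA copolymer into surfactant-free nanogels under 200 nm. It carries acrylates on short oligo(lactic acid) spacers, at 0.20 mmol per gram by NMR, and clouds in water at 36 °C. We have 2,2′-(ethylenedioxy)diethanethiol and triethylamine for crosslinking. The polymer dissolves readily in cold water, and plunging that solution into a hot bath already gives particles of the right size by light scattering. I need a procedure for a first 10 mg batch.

What matters most is where the reagents sit when the chains collapse. Heating everything in water probably leaves dithiol and amine largely outside, so I could get small aggregates that simply dissolve on cooling. I will precipitate all three together from THF instead.

For one thiol per acrylate, I need 0.5 × 0.010 g × 0.20 mmol/g = 1.0 µmol of dithiol, or 0.18 mg. I will dissolve the polymer in 20 mL of THF, then add 0.18 mL of a 1 mg/mL dithiol stock in THF and catalytic triethylamine. I will promptly drip this into 60 mL of vigorously stirred deionized water at 70 °C, avoiding salt because it enlarges the particles. The flask stays hot for two hours, vented in the hood while THF escapes.

Then I will measure size and scattering intensity hot, at 20 °C, and reheated. Nanogels swell and shrink back, while uncrosslinked aggregates vanish. This recipe rests on one copolymer, so if mine vanish, I will recheck the acrylate content and vary the dithiol and amine loadings.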